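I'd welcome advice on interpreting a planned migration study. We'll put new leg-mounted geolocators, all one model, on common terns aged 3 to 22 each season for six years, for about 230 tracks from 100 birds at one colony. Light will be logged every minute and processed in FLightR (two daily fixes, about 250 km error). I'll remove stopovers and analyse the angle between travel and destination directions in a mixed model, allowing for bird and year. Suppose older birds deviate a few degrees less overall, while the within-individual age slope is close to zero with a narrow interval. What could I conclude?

The overall age trend combines two things: changes within each bird, and differences between the birds that make up the young and old groups. Your within-individual slope isolates the first. Provided its interval excludes the yearly change needed to produce the overall trend, improvement with age cannot account for the pattern.

With fixes this coarse, I would ask whether position error could create the trend, since noisier tracks give larger angular deviations. The error would have to be systematically smaller in older birds. But every bird gets a new logger of the same model each season, so device wear doesn't follow bird age, and there is little reason for shading of a leg mount to decline across adulthood. The error adds scatter at all ages, which your narrow interval already reflects.

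That leaves differences between individuals. If birds that fly less direct courses die or leave the colony sooner, the older group will look better without any bird improving. Lasting differences between hatching cohorts could do the same, and relating deviation to later return would help distinguish these explanations.

You could conclude that older terns at this colony migrate slightly more directly, but that individuals improve little, if at all, over the adult ages tracked. The pattern reflects differences among birds and is consistent with selective disappearance of less efficient navigators. Any learning before age three lies outside your data.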